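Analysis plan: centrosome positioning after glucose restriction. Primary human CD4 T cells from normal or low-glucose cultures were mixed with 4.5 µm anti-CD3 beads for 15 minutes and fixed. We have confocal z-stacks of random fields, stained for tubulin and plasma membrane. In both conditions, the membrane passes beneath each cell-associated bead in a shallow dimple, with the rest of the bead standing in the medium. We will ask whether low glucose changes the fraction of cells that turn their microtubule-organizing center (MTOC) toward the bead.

The natural first choice is to measure the distance from each MTOC to its bead, and we will use it here.

That distance misleads when cells swallow beads, because an internal bead can sit beside the MTOC without any surface synapse. Jurkat cells can do this efficiently, and primary T cells can do it too. Common uptake would send us to a flat stimulatory surface. Our stacks already settle the matter, however. The membrane outline places the beads outside the cells, with no deep wrapping in either condition, so the assay needs no change.

1. For each cell touching one bead, we will locate the MTOC and the bead center in three dimensions, with the condition labels hidden.
2. We will count the cell as polarized if the two are less than 4 µm apart, which is 1.75 µm from the bead surface.
3. We will calculate the polarized fraction for each donor and condition, then compare conditions within donors.

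The report will state that bead position was confirmed from the membrane channel.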